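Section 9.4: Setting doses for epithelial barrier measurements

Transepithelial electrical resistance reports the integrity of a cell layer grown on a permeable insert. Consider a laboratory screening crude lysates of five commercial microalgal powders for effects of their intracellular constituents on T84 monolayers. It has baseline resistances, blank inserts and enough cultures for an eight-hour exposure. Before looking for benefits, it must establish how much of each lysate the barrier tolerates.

Most workers would homogenise each powder in medium and dilute until resistance holds steady. This measures the algae together with the growth-medium residue dried onto them, which even freshwater species carry. Neither centrifugation nor sterile filtration removes dissolved residue from a lysate. Because it can depress tolerated doses anywhere from a few times to hundreds of times or more, every powder should be washed before disruption.

1. Gently suspend 0.5 g of powder in isotonic culture medium to 5 mL, keeping the algae whole.
2. Pellet at the lowest speed that works and retain the supernatant. Repeat in fresh medium.
3. Make up to 5 mL, bead-homogenise at 4°C and verify rupture under a microscope.
4. Centrifuge at 200 × g for 10 minutes and store the pigmented supernatant in aliquots at −70°C. Harder spins or filtration may strip lipophilic constituents.
5. Prepare an unwashed counterpart. Express doses as % w/v = 100 × starting grams ÷ millilitres of homogenate ÷ dilution factor.
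6. Follow resistance for all eight hours with both preparations, using tenfold dilutions from 1% to 0.0001%, then finer steps near the threshold.
7. Expose further inserts to powder-equivalent doses of the retained washes. Damaging washes and a better-tolerated lysate indicate removable material. Add a wash if the last remains damaging.
8. Compare protein and pigment in washes and lysates. Algae cracked by drying can leak, leaving a lysate that is mild merely because it is depleted.
9. Work at about half the washed limit and confirm viability independently.

A normal osmometer reading cannot replace these steps. Sodium chloride at 0.01% contributes only about 3 mOsm/L, so injury at such doses is not bulk osmotic stress.

The evidence is limited, and although salts are suspected, the harmful material remains unidentified. When readily soluble compounds or the whole food are of interest, study both fractions.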